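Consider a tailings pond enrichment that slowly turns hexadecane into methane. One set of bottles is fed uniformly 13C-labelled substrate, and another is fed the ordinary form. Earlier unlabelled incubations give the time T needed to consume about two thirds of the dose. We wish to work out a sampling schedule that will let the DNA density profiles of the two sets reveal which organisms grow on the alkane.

Compare bottles at equal conversion, measured as net methane over theoretical yield. New DNA accumulates as substrate is consumed, so conversion tracks both labelling and growth stage. If controls reach the target at T, labelled bottles reach it at kT. A shared date assumes k equals one, as small isotope effects suggest, yet limited evidence indicates it can be around 1.5. Methane monitoring reveals your own k. Without monitoring, bracket it by harvesting labelled bottles at 1.05T, 1.4T and 1.7T, and controls at 0.9T, T and 1.15T. Then pair by measured conversion.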